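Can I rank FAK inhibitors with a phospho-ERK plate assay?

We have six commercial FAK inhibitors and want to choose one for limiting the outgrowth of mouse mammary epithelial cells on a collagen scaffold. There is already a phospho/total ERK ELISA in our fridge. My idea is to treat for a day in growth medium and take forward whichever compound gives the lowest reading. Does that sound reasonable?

That ranking could eliminate a compound that does just what you want. Effective FAK inhibition can coexist with increased ERK phosphorylation. In the intestinal line Caco-2, PF-573228 can produce a clear rise within an hour that is still there at 24 hours, alongside reduced FAK phosphorylation and slower migration. Experience in other labs is mixed, and some cells show a fall or no response. You will have to determine what your mouse cells do.

Choose on the basis of FAK-pY397 and measured outgrowth, and treat ERK as a separate outcome. Run each compound at several doses on the actual scaffold, taking samples after one hour and one day. Include vehicle at both times. For FAK and ERK alike, normalize phosphoprotein to total protein and then to the time-matched vehicle. Keep values above one, and use two-tailed statistics.

Where the two times disagree in direction, add samples between them. An ERK increase shared by unrelated inhibitors and FAK knockdown is probably on-target, whereas one confined to a single compound's top dose should raise doubts about selectivity.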